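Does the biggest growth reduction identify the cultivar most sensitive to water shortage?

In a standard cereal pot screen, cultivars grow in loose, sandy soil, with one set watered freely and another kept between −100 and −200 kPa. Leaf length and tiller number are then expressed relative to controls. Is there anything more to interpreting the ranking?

Yes, because it may chiefly rank sensitivity to hard soil. Such drying can take even loose loamy sand from about 0.3 to 1 MPa, and 0.75 MPa stunts wheat that has ample water. Measure penetrometer resistance in both sets. If it rises substantially, grow the same cultivars in wet sand, either unloaded or weighted to about 0.75 MPa, and compare proportional leaf shortening with your screen. Matching rankings implicate root impedance, though only indirectly. Until then, say "sensitive to moderate soil drying" and state that water shortage is not established as the cause.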